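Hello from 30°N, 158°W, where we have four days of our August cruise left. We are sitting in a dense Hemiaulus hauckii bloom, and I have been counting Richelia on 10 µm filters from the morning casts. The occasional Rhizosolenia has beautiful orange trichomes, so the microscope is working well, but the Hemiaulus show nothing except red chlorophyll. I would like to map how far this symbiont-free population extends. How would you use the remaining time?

Abundant H. hauckii showing only red is the warning sign. Its Richelia can fluoresce red too and vanish against a filter, even while those in Rhizosolenia shine orange. Before mapping any absence, tow gently at each station and mount live chains in seawater on glass. Count cells from many chains, crush them lightly and spread their contents. With red-passing epifluorescence, score trichomes bearing a terminal heterocyst, whatever their colour. Multiply mean heterocysts per scored host, including negatives, by hosts per litre from your filters. You may find that almost every cell is occupied.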